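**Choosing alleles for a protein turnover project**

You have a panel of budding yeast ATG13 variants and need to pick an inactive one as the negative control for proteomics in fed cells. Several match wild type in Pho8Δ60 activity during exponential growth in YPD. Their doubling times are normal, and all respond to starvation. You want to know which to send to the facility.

Retest before choosing, or your negative control may be active. Rapid division dilutes activated Pho8Δ60, hiding differences even between equally fast strains, while starved controls escape this loss. Give log-phase candidates and wild type 200 mM fresh hydroxyurea, preferably in synthetic medium, and measure activity per unit protein at zero, four and eight hours. Confirm that growth slows, wild type stays at baseline, and Sch9 Thr737 remains phosphorylated. Choose a variant that stays flat. This approach rests on one Atg13 allele, so also check untreated pep4Δ derivatives for autophagic bodies.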